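To find out which drink best restores an athlete's water, we measure what goes in and subtract the urine. Whatever remains is scored as retained. With a concentrated milk drink, though, unabsorbed carbohydrate holds water in the bowel. That water leaves in stool, and the drink still gets credit for it.

Now take a biochemist measuring free cysteine with a reagent that traps it. Trapping draws additional cysteine out of a reversible complex with pyruvate, so the product represents both pools, and the free one is exaggerated. These cases have different mechanisms and a common bookkeeping error: a sum has been named after one of its terms.

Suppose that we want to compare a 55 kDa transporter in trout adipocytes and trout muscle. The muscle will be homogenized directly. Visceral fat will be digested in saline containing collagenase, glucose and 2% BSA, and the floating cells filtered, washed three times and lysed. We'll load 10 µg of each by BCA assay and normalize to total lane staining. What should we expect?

Again we have a sum, and it will overstate the part we care about if anything else adds to it, especially when that part is small. Fat cells contain little protein, and we've bathed them in albumin at 20 µg per microlitre. Whatever stays behind is our stool water, or our released cysteine. I would expect the adipocyte value to read low, tilting the comparison toward muscle.

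For trout, that is a suspicion. In human adipocytes, BSA persists despite three extra washes. It can also bind antibodies at 60–65 kDa, imitating the transporter GLUT4, which no bookkeeping argument would have told you.

The remedy there, for cells lysed at once, is to omit BSA even during digestion, and the little evidence available suggests that yield holds. So divide one batch of trout fat and isolate with and without BSA. Compare yields, look for a heavy band near 60 kDa, and probe for BSA. If carryover matters, the albumin-free half should give more true transporter signal per total protein. In that case, provided enough cells survive, drop BSA from every buffer.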